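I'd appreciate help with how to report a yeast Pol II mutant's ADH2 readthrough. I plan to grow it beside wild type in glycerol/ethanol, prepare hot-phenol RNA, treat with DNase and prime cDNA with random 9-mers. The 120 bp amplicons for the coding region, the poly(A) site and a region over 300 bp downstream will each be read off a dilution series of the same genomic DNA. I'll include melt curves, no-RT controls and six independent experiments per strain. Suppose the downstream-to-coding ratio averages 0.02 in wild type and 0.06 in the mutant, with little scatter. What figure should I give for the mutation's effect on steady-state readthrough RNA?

Let's start with the amounts. For every 100 units of coding signal, we have 2 downstream units in wild type and 6 in the mutant. Glycerol/ethanol derepresses ADH2, so RNA should be plentiful. The downstream target is about 50 and 17 times scarcer than the coding target, or roughly 5.6 and 4 cycles later, which is comfortable for qPCR. The no-RT controls will tell us whether residual DNA approaches that level.

Now we might worry about unequal primer efficiencies. If one pair amplified 1.9-fold per cycle and another 2.0-fold, an uncorrected ratio would be off roughly threefold after 20 cycles. But we read each pair against its own curve from the same genomic DNA, where all three targets are equally represented. That corrects for efficiency, provided the samples fall within the dilution series. To erase our strain difference, we would need a remaining error of about 1.6 cycles that affects only one strain, which is implausible with the same primers and templates.

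What genomic DNA cannot calibrate is reverse transcription. Random 9-mers avoid selecting for poly(A) tails, but they may copy one region better than another. If the downstream region were recovered half as well, the true ratios would be 0.04 and 0.12. That shared factor affects the absolute percentages and cancels between strains. We are also far from a ceiling: even allowing for readthrough molecules in the coding signal, comparing 6/94 with 2/98 gives about 3.1.

So we should report about a threefold increase in steady-state ADH2 readthrough RNA, normalised to coding-region RNA, giving the ratios of 0.06 and 0.02 and a confidence interval from the six experiments. Because abundance reflects decay as well as synthesis, we should keep the words "steady-state" in that statement.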